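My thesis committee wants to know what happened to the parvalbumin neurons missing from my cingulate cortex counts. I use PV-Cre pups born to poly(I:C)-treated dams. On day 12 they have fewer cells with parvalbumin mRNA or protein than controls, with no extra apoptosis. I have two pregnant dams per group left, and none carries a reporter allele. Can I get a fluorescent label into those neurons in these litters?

Neurons can still contain Cre shortly after the marker driving it becomes undetectable, so your parvalbumin counts may understate what a virus can reach. Stain day 12 sections for Cre, pairing it separately with parvalbumin mRNA and protein. Compare the percentage of Cre-positive cells lacking parvalbumin between groups. If it rises with treatment and Cre cell numbers are preserved, inject a Cre-dependent herpes simplex reporter on day 12. Collect on day 15 and count every labeled cell, whatever its parvalbumin status. Retention is thinly documented, so recheck Cre if surgery slips.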